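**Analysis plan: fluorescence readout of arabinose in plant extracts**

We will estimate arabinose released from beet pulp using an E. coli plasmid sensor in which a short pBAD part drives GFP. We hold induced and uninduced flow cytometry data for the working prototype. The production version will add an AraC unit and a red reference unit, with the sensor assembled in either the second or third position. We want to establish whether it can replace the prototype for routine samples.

We will not assume that the prototype's calibration transfers. Each position puts a different four-base scar within the upstream DNA that RNA polymerase contacts, which can change output about tenfold. Junction rankings from other promoters will not be used, because they differ between promoters.

We will first measure the sensor behind each planned junction, induced and uninduced, with AraC present. The prototype's geometric means will be the targets. If performance is adequate, no screening will follow. Otherwise, we will restore the original junction where the layout permits.

Failing that, we will insert 36 random bases between scar and promoter in the worst context. We will not substitute a computationally designed spacer, since apparent neutrality does not predict expression. About two 96-well plates of clones will be measured in both states. Selection will favor agreement with both targets, and matches will be retested and sequenced. If none match, we will change the promoter or ribosome binding site.

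Acceptance requires that expression and induction ratio stay near target in both positions of the complete plasmid.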